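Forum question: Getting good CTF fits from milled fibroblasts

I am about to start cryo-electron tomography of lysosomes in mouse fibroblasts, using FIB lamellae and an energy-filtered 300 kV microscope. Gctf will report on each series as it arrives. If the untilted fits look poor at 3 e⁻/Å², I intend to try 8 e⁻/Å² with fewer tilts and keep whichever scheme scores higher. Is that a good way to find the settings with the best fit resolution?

Best answer: No, because the score can rise without the fit reaching any further. In untilted images of Dictyostelium lamellae at 300 kV, going from about 1 to 9 e⁻/Å² improves the confidence score and leaves fitted resolution roughly where it was. Local thickness limits that resolution, with thinner areas fitting further. Take this as your starting expectation for fibroblasts.

Your comparison would therefore favour a scheme with a real cost. On lamellae at fixed total dose, 5° and 10° increments produce larger alignment residuals and worse ribosome template matching than 1–3°.

Work from the series you will have collected anyway:

1. Find the image in which the lamella is perpendicular to the beam, taking its pretilt into account.
2. Run Gctf on the motion-corrected image, and put score and resolution in separate columns.
3. Align with patch tracking and reconstruct the tomogram.
4. Measure the thickness of the imaged area in IMOD.
5. Plot resolution against thickness, comparing only images with similar dose and defocus.

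A plot with no trend sends you to fit settings, drift and contamination, followed by a comparison of two doses at matched thickness before any change in milling. The result to expect, though, is a loose trend towards better fits in thinner areas. It is loose because thickness explains only part of the variation.

Act on that trend by selecting places that are already thin. Further milling of a poor spot might not save it, as thick regions may also carry more contamination or be less well vitrified. In your next preparation, try a few thinner lamellae among the ordinary ones. Then target lysosomes in the thin regions with a dose-symmetric series, using 3° increments, ±60° about the pretilt and about 3.2 e⁻/Å² per image.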